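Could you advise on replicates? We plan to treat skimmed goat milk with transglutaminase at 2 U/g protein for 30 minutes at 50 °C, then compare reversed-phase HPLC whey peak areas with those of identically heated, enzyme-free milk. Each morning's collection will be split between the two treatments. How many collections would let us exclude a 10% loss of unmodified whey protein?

Day-to-day variation in the milk is the usual concern, but splitting each collection takes care of that. I would look instead at identifying a protein solely by where it runs after an enzyme has reworked the mixture. Altered molecules can land where intact ones are expected. A protein secreted by yeast, for example, can be clipped by proteases yet pass for full length on a gel, because attached sugars slow it.

In your samples, cross-linked material could pass for whey monomer and inflate its survival. More collections would only tighten the interval around a biased answer.

In transglutaminase-treated cow's milk, whey peaks can rise while monomers fall, probably through co-elution of cross-linked products. For goat milk this is a suspicion, so check before trusting steady peaks. Run 0, 1, 2 and 3 U/g by both HPLC and non-reducing SDS-PAGE, using a 4–20% gel with standards. Bands that fade while peaks hold would expose the bias. Then calculate your number of collections from the scatter of paired, calibrated densitometry measurements.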